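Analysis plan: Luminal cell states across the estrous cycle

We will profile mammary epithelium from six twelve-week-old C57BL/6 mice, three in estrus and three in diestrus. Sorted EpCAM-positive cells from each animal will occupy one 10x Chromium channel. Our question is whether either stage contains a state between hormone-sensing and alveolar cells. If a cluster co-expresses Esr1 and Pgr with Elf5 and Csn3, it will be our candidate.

Candidates will be handled as suspected doublets, since some mixed clusters in this tissue carry the signatures of two cells on one barcode. Neither sorting nor a size beyond the loading-based doublet rate will exempt them.

Before integration, we will cluster each library, inspect transcript and gene counts, test for distinguishing markers and score the cell cycle. Clusters with singlet-level counts or their own genes, including Mki67, will stay. DoubletFinder will run with working settings of 20% expected doublets, pN = 0.25 and library-specific pK.

For remaining suspects, we will average the mean normalized hormone-sensing and alveolar profiles. Our working definition of a match is a correlation of at least 0.99 with the candidate's mean, read alongside its correlation with either parent.

Exclusion will require high counts, no distinguishing markers, concentrated calls and a match. Because real RNA-rich cells could be caught, exclusions will be reported as putative doublets. We will repeat the screen on merged libraries at 10%.

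We will also stain reserved loading suspension for nuclei and one marker per parent, and compare double-positive pairs with double-positive single cells before claiming any intermediate.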